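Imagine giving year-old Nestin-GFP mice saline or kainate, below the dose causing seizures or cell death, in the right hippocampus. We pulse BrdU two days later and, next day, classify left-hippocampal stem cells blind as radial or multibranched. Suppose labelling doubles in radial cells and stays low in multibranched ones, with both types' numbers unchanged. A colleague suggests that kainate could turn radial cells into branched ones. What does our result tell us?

Let's begin with what we actually see. BrdU marks cells that were making DNA during the pulse, while GFP shows their shape a day later. A cell could therefore change category before we score it, and our colleague's idea deserves some bookkeeping.

Suppose kainate caused conversion without any extra division. Radial numbers should fall and multibranched numbers should rise, yet neither does. To double the labelled fraction just by removing unlabelled radial cells, we would have to lose about half the radial pool, which would be hard to miss. If dividing radial cells converted instead, they would carry BrdU into the multibranched group, reducing radial labelling and raising multibranched labelling. We see neither. A little conversion could hide within counting error, but it could not produce our result. Reactive transformation is also chiefly associated with seizure-level doses, and we are looking opposite a low-dose injection.

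What else could give the signal? DNA repair incorporates BrdU, but generally far too little to resemble replication, and we have little reason to expect substantial damage here. Greater BrdU delivery should mainly brighten cells already in S phase, and is unlikely to double their count in the uninjected hemisphere. Nestin-GFP also marks dividing progenitors, but these lack the long radial process, so we can separate them by tracing that process to the labelled nucleus. With no real activation, we would expect radial labelling to match saline, which also controls for the surgery.

Our result therefore tells us that low-dose kainate recruits more radial stem cells into DNA synthesis in the opposite hippocampus, roughly doubling their labelling, while multibranched cells remain largely quiescent. Conversion does not explain it. Unchanged numbers fit this reading, since only a small minority divide at this age, and radial divisions commonly yield one radial cell and one progenitor. The conclusion applies to this dose and three-day window, leaving later changes in shape open.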